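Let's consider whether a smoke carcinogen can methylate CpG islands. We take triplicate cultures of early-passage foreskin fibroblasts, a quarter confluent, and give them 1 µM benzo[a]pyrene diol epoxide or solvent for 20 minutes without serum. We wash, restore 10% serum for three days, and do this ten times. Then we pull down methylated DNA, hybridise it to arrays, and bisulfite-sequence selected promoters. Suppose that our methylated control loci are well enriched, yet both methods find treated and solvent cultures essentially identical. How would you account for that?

Let's begin with the chemistry. The diol epoxide attaches a bulky group to guanine and donates no methyl group to cytosine. Any island methylation would have to come indirectly, through the cell's methyltransferases, and normal cells protect their islands well against those enzymes.

Could we have hidden an effect by killing the cells or stopping them dividing? This dose will cause damage, checkpoint pauses and probably some cell loss. But each pulse is short, the epoxide hydrolyses quickly, and we give young, repair-competent cells three days in serum to recover. To explain the null result, arrest would have to be nearly continuous, and the change would have to depend on replication. Passive loss of methylation does, but new methylation can be laid down without it. Crowding could also slow growth, since a quarter-confluent dish has room for only about two doublings, so we would split as needed and record population doublings. Those points define how much growth we have tested, but nothing here suggests wholesale arrest.

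Could the measurement have missed it? The enriched control loci show that capture works, and adducts should be far too sparse to block it broadly. Bisulfite sequencing, which relies on different chemistry, agrees at the promoters we checked. Both methods could overlook changes in a small minority of cells, but a substantial gain across the culture should show.

So we would most simply account for the result as a real negative. About a month of repeated exposure was not enough to cause detectable CpG island methylation in these normal fibroblasts. That is compatible with the hypermethylation in smokers' tumours, which arises in epithelial cells over years and may involve inflammation, mutations and selection of rare clones, none of which this experiment sets out to reproduce.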